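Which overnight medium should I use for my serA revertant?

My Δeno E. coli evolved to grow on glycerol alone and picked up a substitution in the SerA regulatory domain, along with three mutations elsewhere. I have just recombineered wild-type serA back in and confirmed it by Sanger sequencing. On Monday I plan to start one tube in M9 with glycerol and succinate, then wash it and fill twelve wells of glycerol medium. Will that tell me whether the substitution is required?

Use xylose plus succinate for that overnight. Your revertant keeps three other mutations and may be a single step from using glycerol again, and many different changes can relieve SerA feedback inhibition. With glycerol in the tube, those mutants can outgrow their neighbors, pass through the wash, and make a required allele look optional.

Xylose supplies the same side of the enolase block by another route. Make M9 with 40 mM succinate and, as a first guess, 5 to 10 mM xylose. Keep glycerol out of your plates too.

Also, twelve wells from one tube share the same mutants. Start about eight tubes from separate verified colonies, and treat the evolved parent identically. Wash three times in carbon-free M9 (6,000 × g, three minutes), then inoculate 20 mM glycerol at OD600 0.01, including wells with succinate to check viability.

Watch individual curves for five days or longer. If the parent grows while viable revertants stay flat, necessity is supported. Resequence the entire gene in any revertant that takes off. Why xylose helps is unsettled, so check both overnight media in your own line.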